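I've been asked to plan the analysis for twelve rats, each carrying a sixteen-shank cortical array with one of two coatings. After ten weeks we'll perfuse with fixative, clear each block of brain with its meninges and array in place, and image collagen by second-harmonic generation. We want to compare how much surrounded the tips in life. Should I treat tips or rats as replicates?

Either choice assumes that one shared component reports the thing I care about. Such signals can pool different sources, as when the protein MPP8 is used to locate the silencing complex HUSH but also binds the genome without it. On extracted arrays, the extra source is normal pia, which can slide over the tips during withdrawal and pass for scar that had surrounded them.

That requires a withdrawal, and these arrays stay in the fixed tissue. Collagen seen beside a tip was there before death, which is all we're asking.

I'll score it directly, using the same radius and threshold throughout. Coatings are assigned by animal, and tips within one brain aren't independent, so I'll average the sixteen values and compare coatings with rats as the replicates.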